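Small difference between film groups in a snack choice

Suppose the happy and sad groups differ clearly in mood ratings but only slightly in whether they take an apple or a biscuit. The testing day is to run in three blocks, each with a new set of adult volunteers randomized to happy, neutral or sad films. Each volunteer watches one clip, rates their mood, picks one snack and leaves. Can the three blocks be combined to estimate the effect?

Combine the blocks and fit an ordinary logistic regression of snack choice on mood group. Pooling understates the initial effect when the same adults make repeated choices without feedback, as in compound-generalization tasks, where successive clips keep shifting ratings while their influence on choices fades. Here each block contains new people, and everyone contributes a first choice after a first clip. Nobody has later choices to dilute the estimate. Report the pooled odds ratio and its confidence interval as the effect of the films on snack choice, even if it is small.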